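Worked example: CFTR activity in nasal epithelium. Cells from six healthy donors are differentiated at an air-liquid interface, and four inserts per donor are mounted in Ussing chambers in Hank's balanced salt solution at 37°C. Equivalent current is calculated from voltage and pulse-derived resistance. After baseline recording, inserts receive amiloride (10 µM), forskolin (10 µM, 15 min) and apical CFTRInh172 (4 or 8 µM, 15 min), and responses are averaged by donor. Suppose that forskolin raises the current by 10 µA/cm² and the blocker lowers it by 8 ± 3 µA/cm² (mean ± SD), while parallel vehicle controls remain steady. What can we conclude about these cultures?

Amiloride removes sodium absorption through ENaC and favours anion exit across the apical membrane. Forskolin then raises cAMP, which activates CFTR, and the fall after CFTRInh172 identifies the current passing through that channel. Steady vehicle controls make drift or spontaneous rundown an unlikely explanation.

Pooling two blocker concentrations could add variation if they inhibit to different extents. With half-maximal inhibition at roughly 0.3 to 1 µM, simple binding predicts about 80 to 93% block at 4 µM and 89 to 96% at 8 µM. On a current near 10 µA/cm², the difference is under 1 µA/cm². It would need to be several times larger to explain much of the SD of 3, and weaker block would only understate CFTR activity.

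The low bicarbonate content of Hank's solution could reduce the bicarbonate component of secretion. Chloride is abundant, however, so this affects comparison with other buffers without undermining identification of the channel.

The cultures therefore have functional, cAMP-activated apical CFTR, with an inhibitor-sensitive equivalent current averaging 8 µA/cm² under these conditions. That is about 80% of the forskolin response, indicating that CFTR carries most of it. The fraction is approximate because the blocker also removes any basal CFTR current, and the remaining 2 µA/cm² could simply reflect incomplete block.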